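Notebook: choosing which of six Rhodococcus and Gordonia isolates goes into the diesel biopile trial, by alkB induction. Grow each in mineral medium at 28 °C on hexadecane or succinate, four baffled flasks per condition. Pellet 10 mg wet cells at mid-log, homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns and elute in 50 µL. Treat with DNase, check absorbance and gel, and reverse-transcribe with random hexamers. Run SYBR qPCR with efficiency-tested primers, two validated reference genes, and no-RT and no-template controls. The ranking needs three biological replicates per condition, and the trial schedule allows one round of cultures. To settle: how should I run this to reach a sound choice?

The qPCR will only count transcripts that leave the cells and reach the column, so I'll start there. Rhodococcus and Gordonia have tough, mycolic acid-rich walls that resist kit lysis buffer. Steel beads of 3 mm break up tissue well, but make too few effective collisions with micron-sized bacteria. From 10 mg of wet cells, I could recover very little RNA, and a strongly induced isolate that stayed intact would look much like one that barely expressed alkB.

Would the controls rescue that? Reference genes correct for moderate differences in recovery, but cannot restore a target below detection. The succinate baseline would probably disappear first, making the induction ratios unstable. Absorbance and the gel would reveal poor yield only after I had consumed the pellets, and the fourth flask would fail for the same reason as the other three.

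Genomic DNA and primer dimers could also give SYBR signal, but DNase and the no-RT and no-template controls cover those. Sequence differences between isolates worry me less because primer efficiencies are tested and each isolate is compared with itself. Hexadecane can make cells float, though collecting a fixed mass and normalizing to reference genes should limit the effect of those losses. A constitutive degrader could show little induction, but its high succinate expression would be visible in the same data.

I'm fairly confident that poor lysis is the main risk to this ranking. I would replace the steel beads with roughly 0.1 mm zirconia-silica beads in a high-speed beater, cooling between bursts. Before starting the single culture round, I would confirm RNA yield and integrity using spare plate or starter biomass from all six isolates. If that gives enough intact RNA, I would run the rest as written.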